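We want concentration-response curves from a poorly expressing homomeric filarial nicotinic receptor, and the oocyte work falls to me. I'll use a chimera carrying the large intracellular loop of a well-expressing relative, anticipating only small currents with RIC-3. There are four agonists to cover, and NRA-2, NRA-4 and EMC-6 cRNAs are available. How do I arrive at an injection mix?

I want the largest signal possible, so my instinct is to stack every available improvement. Yet gains only stack when the changes don't conflict. Several interventions in the same production line can unbalance it, until it yields less than it did untouched.

All three of my extras would be acting on the production of one receptor, and the borrowed loop offers no protection. A chimera that gains severalfold from NRA-2 can go almost silent with all three present. Misassembly is probably the reason, though I can't exclude too much RNA. I would lose my curves, and might blame a perfectly good construct.

Because helper effects can't be summed, each protein must earn its place. I'll compare chimera plus RIC-3 against three groups receiving one extra apiece, with the two NRA proteins kept apart. Each cRNA goes in at 12.5 ng, in a total of 50 nL. I'll test 12 to 15 oocytes per group with 100 µM acetylcholine on matched days, continuing to day three at least, since day two may show only half the current. Then I'll verify the strongest group in new oocytes. That becomes my mix for the curves, unless adding one more helper gives a larger current in a direct comparison.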